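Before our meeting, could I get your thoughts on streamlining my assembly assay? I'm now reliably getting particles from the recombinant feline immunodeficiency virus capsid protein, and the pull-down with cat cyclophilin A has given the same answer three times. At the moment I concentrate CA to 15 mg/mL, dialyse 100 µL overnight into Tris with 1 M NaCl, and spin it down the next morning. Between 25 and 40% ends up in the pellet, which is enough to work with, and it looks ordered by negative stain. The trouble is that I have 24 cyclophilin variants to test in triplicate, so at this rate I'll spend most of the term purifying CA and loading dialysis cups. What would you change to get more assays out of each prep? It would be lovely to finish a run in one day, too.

I'd replace dialysis with direct salt addition and assemble one batch for all the variants.

1. Mix concentrated CA with buffered 4 M NaCl to reach 15 mg/mL and 1 M. Compare one and two hours at room temperature and 37 °C against dialysis, by pelleting and EM. If yields lag, try 2 M, or replace the NaCl with 1 M potassium glutamate. Glutamate can improve HIV CA assembly, though not in every lab and perhaps not for FIV, so check yield, particle shape and wild type cyclophilin binding before switching.
2. Pellet, resuspend in assembly buffer and dispense 20 µL binding reactions containing about 10 µg CA, mixing often. All 72 need roughly 3 mg starting CA at your yield.
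3. Add prespun cyclophilin at a subsaturating concentration, keeping salt constant. Incubate for 30 to 60 minutes, spin and run gels. Include wild type and CA-free controls.

Run each replicate on a separate day. If direct addition fails, one bulk dialysis the night before still eliminates most cups.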